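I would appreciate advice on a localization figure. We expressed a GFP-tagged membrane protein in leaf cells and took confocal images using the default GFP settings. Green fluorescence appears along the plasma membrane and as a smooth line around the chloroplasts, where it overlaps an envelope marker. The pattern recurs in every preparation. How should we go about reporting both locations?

First establish what produces that line. Chloroplasts can generate their own green outline at default settings, so its shape, the marker overlap and chlorophyll's distant emission peak do not establish GFP. Record emission spectra across the outline and unmix them, using plasma membrane GFP and chloroplasts from untransformed cells as references. Alternatively, test whether the outline shares the plasma membrane signal's fluorescence lifetime. Pursue an envelope assignment only if you find GFP there. For now, report the plasma membrane alone and note that the outline may be autofluorescence.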